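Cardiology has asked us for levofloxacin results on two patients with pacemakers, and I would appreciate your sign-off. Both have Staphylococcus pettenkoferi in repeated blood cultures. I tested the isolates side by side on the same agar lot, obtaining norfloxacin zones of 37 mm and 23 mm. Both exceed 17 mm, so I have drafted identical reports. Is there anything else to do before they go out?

The 23 mm zone stands out, because this species usually sits near 36 mm, as your other isolate does. From that high starting point, a strain can become levofloxacin resistant and still exceed 17 mm. Withhold that inferred result, determine the levofloxacin minimum inhibitory concentration, and report resistance if it is confirmed above 1 mg/L. The warning rests on slim evidence, so let the measurement decide. The 37 mm zone is reassuring, although with bloodstream infections I would test both isolates directly if cardiology intends to use the drug.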